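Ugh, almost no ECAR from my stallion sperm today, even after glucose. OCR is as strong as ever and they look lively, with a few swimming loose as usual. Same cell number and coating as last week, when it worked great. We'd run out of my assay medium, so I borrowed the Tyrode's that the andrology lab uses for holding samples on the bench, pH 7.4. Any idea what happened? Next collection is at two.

My bet is the buffer in the borrowed Tyrode's. Versions made for holding samples on the bench usually contain 10 to 25 mM HEPES, often with some bicarbonate. ECAR is a measurement of pH change, so that much buffer can flatten it while glycolysis, OCR and motility carry on normally. Ask the andrology lab for the recipe, and check it for glucose, lactate and pyruvate too. If it already contains glucose, your injection would have added little, and plentiful lactate and pyruvate can reduce glycolytic output.

Before two, borrow some XF DMEM or RPMI, or, for a closer match to last week, make up your usual recipe. A simple low-buffer Tyrode's would be 135 mM NaCl, 4 mM KCl, 2 mM calcium chloride, 1 mM magnesium chloride, 0.3 mM sodium phosphate and 1 mM HEPES. Leave out bicarbonate, save the glucose for the injection, and match your usual BSA and other substrates. Adjust to pH 7.4 at 37°C with dilute NaOH, going slowly because it overshoots easily. Wash the sperm twice in it to limit carryover, and make up the port solutions in it too.

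You can test the explanation in five minutes now. Take 10 mL of each medium, add 10 µL of 1 M HCl and compare the pH drops. A well-buffered Tyrode's will move only about 0.1 to 0.2 units, while the low-buffer recipe should fall by around a unit or more. This afternoon, keep a few wells in the borrowed medium for comparison. If ECAR is flat in both, check that the glucose ports emptied and the pH calibration passed, then try fresh glucose and another cartridge.

If you can't replace the medium in time, run for OCR anyway. This morning's OCR is probably usable too, allowing for any substrate differences, but I'd exclude the ECAR, since a buffer correction can't recover a signal lost in the noise.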